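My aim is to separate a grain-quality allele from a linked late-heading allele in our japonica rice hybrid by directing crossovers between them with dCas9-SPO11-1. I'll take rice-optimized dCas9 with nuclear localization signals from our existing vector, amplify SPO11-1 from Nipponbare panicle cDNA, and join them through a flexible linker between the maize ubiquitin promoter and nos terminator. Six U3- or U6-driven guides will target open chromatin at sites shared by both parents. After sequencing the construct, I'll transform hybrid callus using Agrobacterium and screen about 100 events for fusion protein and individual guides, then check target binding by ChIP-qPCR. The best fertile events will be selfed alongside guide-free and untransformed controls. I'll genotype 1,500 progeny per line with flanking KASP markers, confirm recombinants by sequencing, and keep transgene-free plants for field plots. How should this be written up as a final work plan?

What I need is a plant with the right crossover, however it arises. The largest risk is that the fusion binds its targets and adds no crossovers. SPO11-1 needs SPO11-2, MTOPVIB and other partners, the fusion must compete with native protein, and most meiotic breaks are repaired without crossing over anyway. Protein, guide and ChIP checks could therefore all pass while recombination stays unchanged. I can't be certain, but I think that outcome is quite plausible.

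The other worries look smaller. One deserves a second look, though: what do I leave behind by using cDNA, and would I notice if it mattered? I lose the introns, and sequencing can only confirm the coding sequence. No principle predicts the consequence here. It has been found experimentally that a rice SPO11-1 cDNA fusion can leave spo11-1 mutants sterile while a genomic fusion restores fertility. Support is limited and laboratories' results differ, so my version needs its own test. In the hybrid, native SPO11-1 would hide the failure.

I'll write the plan around genomic SPO11-1, introns included. Before transforming the hybrid, I'll introduce it into callus segregating for spo11-1 and require restored seed set in homozygous mutants, with dCas9 alone as the negative control. Rescue would not promise extra crossovers, but it would justify screening the hundred events and their progeny. Meanwhile, I'll self the untransformed hybrid and genotype its 1,500 progeny, which supplies the baseline and may already give me the recombinant I need.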